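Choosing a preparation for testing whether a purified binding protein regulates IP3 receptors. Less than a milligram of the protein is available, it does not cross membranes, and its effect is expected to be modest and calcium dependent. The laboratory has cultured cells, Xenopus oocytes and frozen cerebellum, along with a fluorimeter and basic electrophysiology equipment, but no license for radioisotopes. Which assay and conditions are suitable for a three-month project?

I'd use permeabilized cultured cells with Mag-fluo-4 trapped in the ER. Your protein can reach the receptors, and measuring luminal calcium lets you clamp cytosolic calcium, which is essential for a modest, calcium-dependent effect.

1. Load cells with 20 µM Mag-fluo-4 AM and 0.02% Pluronic for an hour at room temperature. Permeabilize with about 10 to 20 µg/mL saponin, confirm with trypan blue, and wash.

2. Resuspend in 140 mM KCl, 20 mM NaCl, 2 mM MgCl2, 1 mM EGTA and 20 mM PIPES, pH 7.0, with about 200 nM free calcium. Add FCCP to exclude mitochondria, then fill the stores using 1.5 mM MgATP.

3. Preincubate with protein for five to ten minutes, starting at 1 µM. For a 50 kDa protein, that costs 5 µg per 100 µL microcuvette assay, so half a milligram gives 100 runs.

4. Add 1 µM thapsigargin and step to the test calcium, so that loading stays identical. Start with 0.1, 0.3, 1 and 10 µM free calcium, using dibromo-BAPTA or HEDTA to buffer the upper range.

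5. Add IP3 near its measured EC50, since saturation can hide a sensitivity shift. Measure release rate and extent, finishing with ionomycin for normalization.

6. Interleave protein, buffer and heat-inactivated controls across at least five preparations, and test protein without IP3 to detect leak.

Dialyze the protein into assay buffer and use the dialysate as your control, because carried-over calcium or chelator can mimic regulation. Spend the first month optimizing without protein, the second on the calcium series, and the third on protein and IP3 titrations at the best calcium concentration.

If your cells load poorly, use cerebellar microsomes with an external indicator. They are rich in type 1 receptor, although you lose the calcium clamp. Oocyte nuclear patching is better for demonstrating a direct gating effect, but I'd attempt it within three months only if someone already patches and you have a low-noise amplifier.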